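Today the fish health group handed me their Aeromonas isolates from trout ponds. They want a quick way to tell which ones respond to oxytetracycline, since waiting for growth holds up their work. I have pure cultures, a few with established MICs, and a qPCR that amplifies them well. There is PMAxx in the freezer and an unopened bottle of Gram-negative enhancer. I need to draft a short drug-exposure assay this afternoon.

Most people would pick whichever dye mixture best separates live from boiled cells. That tells me nothing about permeability after an antibiotic. In E. coli, ampicillin followed by dye and enhancer can silence resistant cells while those controls look fine. With tetracycline, susceptible cells can keep their signal unless enhancer is added. I suspect I will need it, but the evidence is slight and covers neither Aeromonas nor oxytetracycline.

I will therefore take a resistant and a susceptible isolate, with and without drug, and give each three treatments: no dye, 25 µM PMAxx, and PMAxx with 1× enhancer. They get 10 minutes in the dark and 10 under light on ice, alongside heat-killed and no-template controls. I must work out drug concentration, time and temperature for this organism.

Subtracting undyed Ct from dyed Ct, I want a live-like difference for exposed resistant cells and a clearly larger one for susceptible cells. Both exposed isolates will then accompany every run, and either failing makes it indeterminate. I will check against broth microdilution before anyone relies on the calls.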